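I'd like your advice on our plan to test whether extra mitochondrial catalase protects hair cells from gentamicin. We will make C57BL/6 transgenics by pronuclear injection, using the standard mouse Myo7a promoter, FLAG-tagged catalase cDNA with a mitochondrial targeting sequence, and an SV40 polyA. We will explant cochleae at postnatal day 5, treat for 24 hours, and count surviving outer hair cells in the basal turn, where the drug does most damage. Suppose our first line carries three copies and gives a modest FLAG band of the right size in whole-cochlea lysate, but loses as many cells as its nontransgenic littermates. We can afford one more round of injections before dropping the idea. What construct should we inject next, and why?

Your two observations come from different populations. The FLAG band comes from the whole cochlea, whereas survival was scored only in basal outer hair cells. The negative result counts against catalase only if those particular cells contained enough of it.

The correct band size argues against a truncated protein. Its modest strength says little, since hair cells are a tiny part of the lysate, and three copies is not inherently too few. Littermates control well for background, and the age-related hearing loss of C57BL/6 should hardly matter at day five. An overwhelming gentamicin dose could hide protection, but nothing you describe indicates complete killing.

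What remains is where the protein is made. Native Myo7a is expressed in all hair cells, but a promoter fragment lacks some of the gene's regulatory surroundings. It could favour inner hair cells or the apex and still give exactly your band. The insertion site could also silence it in patches, and a cDNA without an intron is especially prone to weak expression.

Would injecting the same construct again solve that? It would sample new insertion sites, but preserve any weakness of the fragment, and extra copies could simply add protein to the wrong cells. A prestin promoter targets the right cells, but its activity is still rising at day five. An Atoh1 enhancer has the opposite problem, fading first at the base.

Notice that your question does not require expression confined to hair cells. You first need to learn whether abundant mitochondrial catalase protects them at all. A strong general promoter serves that purpose, although any protection could partly come from neighbouring cells.

I would inject the same mitochondrially targeted, FLAG-tagged catalase under the CAG promoter, including its intron, with a polyA signal. Because CAG lines can also be patchy, choose two independent lines by staining day-five cochleae for mitochondrial FLAG in basal outer hair cells before testing gentamicin. Poor expression in your first line remains a suspicion, and protection is far from assured, but I am fairly confident this gives the idea a fair final test.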